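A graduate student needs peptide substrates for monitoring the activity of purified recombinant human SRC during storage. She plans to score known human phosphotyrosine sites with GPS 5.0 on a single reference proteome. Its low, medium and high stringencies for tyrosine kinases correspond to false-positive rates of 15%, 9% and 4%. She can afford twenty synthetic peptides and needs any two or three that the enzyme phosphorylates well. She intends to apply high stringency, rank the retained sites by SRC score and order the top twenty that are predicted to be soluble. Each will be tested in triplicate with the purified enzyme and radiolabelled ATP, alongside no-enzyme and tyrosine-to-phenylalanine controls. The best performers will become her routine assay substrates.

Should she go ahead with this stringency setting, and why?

The student needs two or three good substrates and has tens of thousands of known human phosphotyrosine sites to choose from. That tells us which kind of error matters. Missing a real substrate costs her almost nothing, whereas ordering a poor one uses up one of her twenty peptides.

The usual objection to high stringency is that it discards true sites. This would matter if she were cataloguing SRC targets, or comparing species, where a small score difference across the cutoff could look like the loss of a site. She is using one proteome and making no claim about the sites she rejects. Notice, too, that she ranks by score. Provided twenty soluble candidates pass the high threshold, which is very likely, relaxing it would only add sites to the bottom of her list. She would order the same peptides.

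Could the 4% figure mislead her? It describes how often nonsubstrates pass the threshold, so it does not promise that 96% of her peptides will work. Nor does a high score guarantee rapid phosphorylation, since a site in a cell may depend on docking interactions that a short peptide lacks. However, she needs a success rate of only 10 to 15%, and the predictor scores the local sequence, which is just what her peptides present to the enzyme. It would not even matter if another kinase were responsible for a site in cells, as long as purified SRC phosphorylates it well.

The remaining worry is mistaking an artefact for activity, and her experiment deals with that. The no-enzyme control reveals background from the labelled ATP. The phenylalanine control shows whether the signal depends on the intended tyrosine, separating it from SRC autophosphorylation or labelling elsewhere in the peptide. Triplicates show whether the best performers are reproducible. A wrong prediction is therefore caught before it can become a routine substrate.

It is very likely that she will find the two or three peptides she needs. She should go ahead with high stringency as planned.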